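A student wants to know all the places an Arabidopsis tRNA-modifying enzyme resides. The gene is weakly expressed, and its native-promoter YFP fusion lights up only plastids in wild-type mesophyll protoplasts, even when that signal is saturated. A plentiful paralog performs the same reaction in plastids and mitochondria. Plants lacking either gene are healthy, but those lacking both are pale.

**Why might her list be incomplete?** A scarce protein can escape detection in one compartment while its abundant, redundant paralog is present, despite sensitive imaging.

**What should she do next?** Above all, she should image the unchanged fusion in paralog-knockout and wild-type protoplasts, using a mitochondrial marker and matched settings. A strong-promoter fusion in wild type provides a second test.

**What would mitochondrial signal mean?** Appearing in both tests, it supports targeting but leaves the wild-type amount unknown. Appearing only with the strong promoter, it might reflect mistargeting.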